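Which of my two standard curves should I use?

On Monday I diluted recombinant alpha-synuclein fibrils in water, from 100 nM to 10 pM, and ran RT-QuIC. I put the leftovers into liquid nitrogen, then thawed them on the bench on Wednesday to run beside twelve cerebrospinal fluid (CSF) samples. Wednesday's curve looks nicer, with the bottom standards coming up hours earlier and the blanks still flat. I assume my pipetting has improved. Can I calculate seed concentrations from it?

I would use neither curve for those samples. A single freeze and thaw in water can make fibrils seed faster, particularly at the dilute end, and further cycles add to the effect. That fits your pattern, and flat blanks cannot rule it out.

Fast standards make unknowns read low. With lag = a − b × log10(concentration), apparent/true concentration is 10^(−Δt/b), where Δt is how far a sample trails an equally concentrated standard. Trailing by b hours means reading tenfold low. Your slope has probably changed too, so subtracting one offset will not help.

Monday's curve has the wrong diluent. CSF accelerates seeding in some hands and inhibits it in others, although seeds diluted in it show no obvious change on freezing.

Rerun with standards freshly diluted into seed-negative CSF from a single-use aliquot of concentrate. Also spike one dose into several donors' negative CSF and into water to see the direction and spread. Donors can differ by hours, so call your concentrations approximate.

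The freezing evidence is limited to one laboratory. You can check it by running fresh and frozen series on one plate.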